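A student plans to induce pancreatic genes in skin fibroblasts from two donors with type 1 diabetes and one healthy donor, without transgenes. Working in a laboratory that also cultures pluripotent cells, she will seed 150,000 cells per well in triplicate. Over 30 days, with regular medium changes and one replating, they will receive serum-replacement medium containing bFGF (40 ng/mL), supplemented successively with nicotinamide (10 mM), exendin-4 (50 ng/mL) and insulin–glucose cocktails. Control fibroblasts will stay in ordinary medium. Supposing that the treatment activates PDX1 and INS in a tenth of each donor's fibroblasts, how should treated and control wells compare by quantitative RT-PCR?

The assay measures PDX1 and INS transcripts averaged over all the cells in a well. Ordinary skin fibroblasts have essentially none of either, so expression in a tenth of them should stand out clearly. That fraction dilutes the signal tenfold, or about 3.3 cycles, relative to a well in which every cell responded.

Could something else give the signal? Insulin from the medium can be taken up and mislead staining or immunoassays, but it supplies no INS mRNA. Genomic DNA is readily excluded with intron-spanning assays and reactions without reverse transcriptase.

Stray pluripotent cells deserve a thought, since serum replacement with bFGF could favour them over the ordinary control medium. However, they would have to enter all three donors' cultures, survive replating and differentiate into pancreatic cells without the usual endoderm induction. Sharing a laboratory makes that possible but unlikely, and it would add to the signal you have supposed rather than remove it. If the treatment did nothing, I would expect both sets of wells to be essentially negative. Matching the final cultures to their donors by STR profiling would be a simple identity check.

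Treated wells from all three donors should therefore show clearly higher PDX1 and INS, with controls undetectable or near the detection limit. There is no reason under your supposition for the diabetic donors to differ systematically from the healthy one. The absolute level depends on expression per responding cell and may be far below that of islets. If controls don't amplify, she should report expression relative to reference genes rather than a fold change.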